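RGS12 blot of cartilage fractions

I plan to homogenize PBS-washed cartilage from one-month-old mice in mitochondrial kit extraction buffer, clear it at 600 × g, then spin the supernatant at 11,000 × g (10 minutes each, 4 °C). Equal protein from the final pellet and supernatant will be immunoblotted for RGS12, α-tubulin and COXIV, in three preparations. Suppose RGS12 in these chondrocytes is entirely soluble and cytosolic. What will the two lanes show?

The supernatant lane will show a clear RGS12 band, strong α-tubulin and little or no COXIV. The pellet lane will show strong COXIV, with RGS12 and α-tubulin faint or undetectable. All three preparations should give this pattern, although the faint bands may vary.

The 600 × g spin removes nuclei, unbroken cells and pieces of cartilage matrix. The 11,000 × g spin then collects mitochondria, along with some lysosomes and other membranes. COXIV is embedded in the inner mitochondrial membrane, so it goes with that pellet. A soluble protein, even one as large as RGS12, sediments far too slowly to come down in ten minutes at this force. Tubulin also stays mostly in the supernatant, helped by the cold, which depolymerizes most microtubules.

Because the pellet is unwashed, it will retain some cytosol, and loading equal protein means that its lane represents more tissue than the supernatant lane does. Could that make RGS12 look mitochondrial? The strength of the pellet band depends on what share of the pellet's protein is trapped cytosol. As a rough illustration, 5 µl of leftover supernatant at 1 mg/ml adds 5 µg to a pellet containing 50 µg of protein, giving a band about a tenth as strong as the supernatant's. For the lanes to look alike, the pellet's protein would have to be mostly cytosolic, which is unlikely once a pellet has been drained. Carryover also brings tubulin along in the same proportion, so your blot already includes the means to recognize it.

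Cartilage is hard to homogenize, but cells that stay intact are removed in the first spin, which lowers the yield without changing the distribution. RGS12 will follow α-tubulin into the supernatant, and a trace in the pellet on a long exposure would be consistent with its being entirely cytosolic.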